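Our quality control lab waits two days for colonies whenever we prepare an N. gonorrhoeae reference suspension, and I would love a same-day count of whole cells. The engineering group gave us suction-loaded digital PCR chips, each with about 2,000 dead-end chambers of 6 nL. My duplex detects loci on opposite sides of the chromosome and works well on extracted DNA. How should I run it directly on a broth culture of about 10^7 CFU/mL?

Make one major change from your DNA protocol: give the chip the bacteria first, the reagents second and the oil third. You will recognize a cell by finding both loci in one chamber. If you combine everything beforehand, the alkaline PCR mix can rupture gonococci while they are still in the tube, and their fragments will mostly register as single positives. Even cells added at the last moment are exposed throughout loading. Once a cell has its own chamber, rupture no longer costs you the count.

1. Ask the engineers to demonstrate that a partly filled chamber retains its contents during another fill. A design that fails needs replacing, unless you validate fast premixing across several holding times.
2. Assemble an 8 µL reagent portion from 5 µL of 2x master mix, your oligonucleotides and water.
3. Make a 1:100 dilution of culture in a fresh medium that PCR tolerates, such as Graver-Wade.
4. Apply 2.5 µL of this by itself. That is about 250 CFU, and it leaves most of each chamber empty.
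5. Apply the reagent portion and seal with oil without delay.
6. Run your program with an opening 10-minute hold at 95°C.
7. Compute λ = ln[q0/(qA × qB)]. Here q0 is the proportion of chambers with neither signal, while qA and qB are the proportions missing each respective signal. This discounts accidental sharing of a chamber.
8. Report concentration as λ × chambers read × 100, divided by the volume of cell suspension in those chambers.

Before relying on the result, see whether it tracks colony counts through serial dilutions. Also test supernatant (1,000 × g, 15 minutes). It should lose most double positives while keeping a similar number of singles. Some singles are normal, but a surplus in the complete suspension suggests breakage during preparation. Evidence on how far this outperforms very quick premixing is thin, so put a premixed chip in your validation.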